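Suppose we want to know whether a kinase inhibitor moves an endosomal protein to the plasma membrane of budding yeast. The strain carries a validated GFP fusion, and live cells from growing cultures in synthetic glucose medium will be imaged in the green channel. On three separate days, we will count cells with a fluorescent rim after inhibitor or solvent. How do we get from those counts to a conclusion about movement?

A rim in an image arises from all the light collected at the cell edge. That can include protein that belongs there, fusion brought there by its tag, and background in the chosen channel. Subtracting the control from the treated sample isolates a treatment effect only if the unwanted contributions are comparable in both.

That assumption is unsafe for many mTagBFP2 fusions to internal organelle proteins in live budding yeast. They can show a surface ring in one experiment and none in another, probably owing to the tag, though possibly from blue background. Such data call for an untagged parent imaged while the ring is present, and for a matched GFP fusion.

Here the protein already carries validated GFP and is recorded in green. The first explanation requires mTagBFP2 and the second requires blue-channel imaging, so neither can contribute.

The ordinary calculation follows. For each day, divide rimmed cells by total cells in each sample, then subtract the solvent fraction from the inhibitor fraction. Treat days as the replicates. If the increase is reproducible, report that the inhibitor moves the fusion to the surface.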